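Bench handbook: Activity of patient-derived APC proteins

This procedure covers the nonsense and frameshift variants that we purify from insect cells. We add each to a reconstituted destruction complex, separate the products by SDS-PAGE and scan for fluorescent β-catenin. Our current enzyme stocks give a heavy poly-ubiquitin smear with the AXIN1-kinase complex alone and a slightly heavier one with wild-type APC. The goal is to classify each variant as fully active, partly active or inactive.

1. **Put a partially inhibitory dose of CHIR-99021 into every tube you will compare.** Our starting point is 5 µM, with 5 mM ATP and a 30-minute incubation. Unrestrained GSK3 lets the AXIN1 complex process much of the β-catenin without help, so partly active variants blend into the baseline. The drug lowers that baseline more than it lowers the APC-driven signal. Expect wild-type stimulation to grow from twofold or less to around sixfold.

2. Assemble 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 1 µM phosphatase-treated fluorescent β-catenin and 100 nM neddylated SCF-βTrCP with E1, UBCH5 and ubiquitin. Add ATP after the drug so that phosphorylation gets no head start.

3. Verify the dose, because the evidence for an exact optimum is thin. Sample wild-type and no-APC reactions at 15, 30 and 60 minutes across 0 to 20 µM drug, holding DMSO constant.

4. Measure f, the share of each lane's β-catenin fluorescence lying above the mono- and di-ubiquitylated bands. A higher cutoff would penalize APC, which shortens chains. Avoid the ubiquitin channel, which includes free chains and modified APC.

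5. Fix the dose and time where f(wild type)/f(no APC) peaks, provided the baseline is quantifiable and substrate remains. The drug is ATP-competitive, so repeat the titration whenever ATP or kinase concentrations change.

6. Assay all variants and both references in three independent experiments. Score each as [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], so that zero means inactive and one means fully active.

7. Omit the AXIN1-kinase complex for the negative control. A drug-treated tube cannot fill that role because it still makes product.

8. Check that a phosphodegron blot agrees and that the classes hold at 60 minutes. Label scores as biochemical only, since APC lacking its β-catenin-inhibitory domain can pass this assay yet fail in cells.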